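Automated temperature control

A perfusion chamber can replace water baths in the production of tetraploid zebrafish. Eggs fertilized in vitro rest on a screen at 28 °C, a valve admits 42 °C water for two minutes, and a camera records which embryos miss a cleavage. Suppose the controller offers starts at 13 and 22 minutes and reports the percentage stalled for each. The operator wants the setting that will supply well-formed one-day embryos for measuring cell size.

The two presets straddle the best-tolerated stage, a gap of roughly two minutes between pronuclear fusion and first prophase. Both can double the genome, but they heat more vulnerable stages, and the camera's stall count cannot reveal that harm. Program a start near 18 minutes instead. Confirm when fusion ends by staining unheated embryos from the chamber, then test starts two minutes apart around that moment, alongside both presets. Keep clean stalls at either cleavage, and judge each setting by normal one-day embryos, both per embryo kept and per embryo treated.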